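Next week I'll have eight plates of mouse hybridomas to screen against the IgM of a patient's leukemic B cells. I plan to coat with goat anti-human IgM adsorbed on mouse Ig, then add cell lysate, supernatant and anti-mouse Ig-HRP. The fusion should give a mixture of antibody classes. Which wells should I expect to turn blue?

The natural first move is to count blue wells as binders. But I should expect IgM secretors to score whatever their specificity, despite the adsorption. I'll run irrelevant mouse IgM and IgG at supernatant-like levels, with and without lysate. If the IgM signals, I'll add protein G-HRP plates coated with F(ab')2 capture, since protein G binds whole goat IgG. Those lose every IgM, real binders included. I'll keep anti-mouse Ig for its better subclass coverage, isotype the hits and pursue IgGs that need lysate to signal.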